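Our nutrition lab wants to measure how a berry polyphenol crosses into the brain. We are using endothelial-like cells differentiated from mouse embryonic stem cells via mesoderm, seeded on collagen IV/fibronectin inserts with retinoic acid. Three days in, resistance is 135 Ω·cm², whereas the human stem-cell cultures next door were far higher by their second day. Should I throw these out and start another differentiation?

Keep them, because that value is normal for day 3. These mouse cells tighten over about a week, usually reaching 350–400 Ω·cm², so the human timetable misleads you. Continue daily medium changes with 10 µM retinoic acid, measure resistance each day, and add the polyphenol when readings level off, around days 5–10. Dosing now could mistake leakage for good penetration. Look for at least 300 Ω·cm², but verify tightness with a similarly sized non-transported marker, as that cutoff comes from antibodies. Experience covers only one line, so let your curve choose the day.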